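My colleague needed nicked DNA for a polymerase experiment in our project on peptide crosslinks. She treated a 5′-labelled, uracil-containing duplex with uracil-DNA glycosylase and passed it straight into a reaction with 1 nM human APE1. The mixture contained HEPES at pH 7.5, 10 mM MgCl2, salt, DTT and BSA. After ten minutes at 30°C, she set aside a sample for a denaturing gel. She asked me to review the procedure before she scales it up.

The DNA went directly from glycosylase to endonuclease, with no peptide coupling step, so APE1 met an ordinary abasic site. Her conditions suit that substrate, and the amount of enzyme should be ample for a small analytical reaction.

Had she first attached a peptide as a thiazolidine, 10 mM magnesium would have largely blocked incision. She would then have needed 0.1 mM MgCl2 at pH 6.8, more time, and a 3′ label to show where the adduct ended up. With nothing attached here, those measures would add work without changing her decision.

She should run the sample on 20% urea-PAGE beside the untreated duplex and a glycosylase-only control, avoiding strong heat or alkali, which can break abasic DNA without APE1. The shorter band divided by total lane signal gives the fraction nicked. If full-length material remains, the usual explanations apply, namely incomplete uracil removal, incomplete annealing or too little active enzyme. Provided the gel shows essentially complete conversion, she can scale up in the same buffer, keeping the concentrations constant and checking a sample of the larger batch.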